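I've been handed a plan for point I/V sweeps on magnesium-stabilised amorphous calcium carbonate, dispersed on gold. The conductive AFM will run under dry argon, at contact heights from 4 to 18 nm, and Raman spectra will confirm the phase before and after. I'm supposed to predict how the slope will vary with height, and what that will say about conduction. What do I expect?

Everyone will ask about unnoticed crystallisation, but the two Raman checks cover that.

What catches my eye is that thinning the specimen also brings the electrodes together. When both change at once, current through a material and current bypassing it can follow the same trend.

So I expect any slope to shrink with height, but that could happen even if these particles insulate. Tip–substrate leakage can extend to around 20 nm, much further than tunnelling, and no one knows quite why. I could mistake its decline for the resistance of ever thicker carbonate. Since other labs get mixed results, some seeing little beyond 2 to 6 nm, I can't borrow a limit.

I'll add vaterite and gold particles covering this height range, with matching substrate, tip type and settings, and put all three materials on one plot of near-zero-bias slope against tip height. My cutoff is where vaterite has faded into noise and gold hasn't. Only slopes above it will count as conduction, and I'll report the others as unresolved.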